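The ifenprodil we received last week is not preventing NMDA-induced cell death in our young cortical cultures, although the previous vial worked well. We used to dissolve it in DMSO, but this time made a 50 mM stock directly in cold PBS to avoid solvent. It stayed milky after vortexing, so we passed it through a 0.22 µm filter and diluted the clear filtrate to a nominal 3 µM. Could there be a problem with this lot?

The lot is probably fine, and you most likely filtered out the drug. Ifenprodil, usually supplied as the tartrate, won't dissolve at anything near 50 mM in cold PBS. The milkiness was undissolved compound, so your cultures received an unknown dose well below 3 µM.

Discard that stock and dissolve fresh powder at 10 mM in DMSO, using the molecular weight on the new vial. Check that it is completely clear, skip the filter, and freeze aliquots at −20 °C. Diluting to 3 µM gives only 0.03% DMSO, which you can match in the controls. If you must avoid solvent, make about 1 mM in pure water with gentle warming.

On the next plate, compare vehicle alone, NMDA with vehicle, and NMDA with 3 or 10 µM ifenprodil, added 20 to 30 minutes beforehand and kept present during the insult. Include NMDA with 10 µM MK-801, and the old ifenprodil if any remains.

If protection returns, you're done. If only MK-801 protects, check the culture age and NMDA dose, since ifenprodil protects less well as GluN2A expression rises. I'd contact the supplier if the old lot works and the new one fails when both are prepared in DMSO.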